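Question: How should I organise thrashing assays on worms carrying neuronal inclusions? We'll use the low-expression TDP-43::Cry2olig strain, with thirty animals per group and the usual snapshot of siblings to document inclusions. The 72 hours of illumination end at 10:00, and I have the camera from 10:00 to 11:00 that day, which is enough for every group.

Best answer: You are relying on a state outlasting its trigger, so I first wondered whether a short period without change was being stretched into a long one. Slow responses get missed that way: fly brains in high potassium show little activity-gene induction at 60 minutes but much more at 90, for unknown reasons.

Your inclusions can likewise look frozen in photobleaching tests at six dark hours, then dissolve around twelve. Reports are mixed, so check the lifetime if you ever move to later assays.

That loss takes hours of darkness, though, and you finish within the first, well inside the usual six-hour window. Go straight from lamp to buffer, let each group settle equally, and count bends blind. Use the standard dark-kept and illuminated Cry2olig-only controls, and keep your booking.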